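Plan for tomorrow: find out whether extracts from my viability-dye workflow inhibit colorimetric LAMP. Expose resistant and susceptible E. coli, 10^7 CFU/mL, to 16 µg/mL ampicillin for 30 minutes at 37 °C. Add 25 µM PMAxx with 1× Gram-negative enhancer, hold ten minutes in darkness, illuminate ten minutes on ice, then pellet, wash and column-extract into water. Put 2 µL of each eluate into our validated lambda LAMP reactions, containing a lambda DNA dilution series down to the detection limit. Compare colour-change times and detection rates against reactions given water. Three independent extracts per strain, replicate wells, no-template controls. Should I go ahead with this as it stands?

Before I set this up, what will actually be in those 2 µL? Active PMAxx could bind my lambda template, but illumination should consume most of it, and the wash and column should remove the remainder along with the enhancer and ampicillin. Any that survives is part of the inhibition I want to measure. The same goes for guanidine, ethanol or buffer from the column, which could slow the polymerase or shift the pH indicator. Eluting in water keeps that small and makes water a fair comparator.

Ampicillin may lyse some susceptible cells, so the strains could yield different amounts of DNA. Even with full recovery from a millilitre, though, I'd be adding only a nanogram or two per reaction, too little to hinder LAMP by bulk alone.

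But I've been treating that DNA as inert background, and it comes from lambda's own host. Some E. coli strains are lambda lysogens, DE3 strains carry a lambda derivative, and many isolates contain related prophages. I haven't established whether either of mine carries the primer target. A millilitre of culture eluted in 100 µL could put around 200,000 genomes in each well, swamping the bottom of my dilution series. PMAxx wouldn't prevent this, because DNA inside intact cells stays amplifiable. Extract wells could then turn early and reliably despite real inhibition, and I'd wrongly pass the workflow. No-template controls made with water would stay negative, and validation on purified lambda wouldn't have exposed it either.

This is only a risk, depending on my strains and amplicon, but I'm sure it's plausible enough to justify a few wells. I'll go ahead tomorrow with one addition: replicate reactions containing each eluate and no added lambda, run for the full incubation. If they stay negative, the comparison stands. If they amplify while the water blanks don't, I'll treat that extract's inhibition result as uninterpretable with these primers.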